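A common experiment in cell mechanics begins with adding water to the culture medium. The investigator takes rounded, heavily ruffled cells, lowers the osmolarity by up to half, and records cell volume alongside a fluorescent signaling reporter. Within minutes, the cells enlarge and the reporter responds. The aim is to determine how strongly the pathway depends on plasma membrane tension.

The ruffles are the important detail, because they store membrane. A cell that draws on this store can enlarge considerably with no lasting tension increase, so volume cannot stand in for tension.

Begin by raising the volume ratio to the two-thirds power to obtain the apparent area ratio. Even a doubling needs only about 60% extra area, whereas a neutrophil has roughly 100% to spare. With such a margin, expect an after-to-before tether force ratio near 1.0.

Next, measure that ratio in individual cells at the time the reporter responds, using an isotonic exchange as a control. Square it to obtain the apparent tension ratio, assuming constant bending rigidity. Report the confidence interval, since a nonsignificant difference can conceal a small rise. Brief rises may also escape detection.

Consider tension as the cause of the signal only if you measured a change. To obtain one, try progressively stronger dilutions while confirming that cells remain intact. Findings differ among laboratories, so check the force response in every cell type you use.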